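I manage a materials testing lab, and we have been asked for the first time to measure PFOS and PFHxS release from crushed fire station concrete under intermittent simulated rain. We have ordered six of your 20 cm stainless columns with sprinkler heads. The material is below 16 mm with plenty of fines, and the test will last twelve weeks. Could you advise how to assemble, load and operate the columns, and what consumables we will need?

I'd run the six as freely draining columns, with five replicates and one blank assembled without concrete. If you have two materials, use duplicates of each, a blank and a spare.

- Rinse wetted parts with methanol and PFAS-free water. Check that seals contain no PTFE or Viton, and avoid thread tape. Mount the columns vertically and collect a rinse blank from each.
- Place fine stainless mesh on a perforated plate over each outlet, and check that it retains fines without clogging. Avoid a sand bed: if it drains, its air-water interfaces could delay PFOS by very roughly a week per centimetre at the rainfall below, understating release. If you need a bed, use minimal washed coarse gravel, check PFOS passage through it at your rain rate, and have it extracted with its pore water afterwards.
- Riffle the concrete into equal portions, keeping the fines, which may dominate early release. Retain some for moisture and total PFAS.
- Load it slightly damp in lightly tamped 5 cm lifts. A 30 cm bed, if height allows, takes roughly 15 kg.
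- Calibrate each sprinkler by weight. Unless site rainfall dictates otherwise, start with 20 mm of deionised water (630 mL) over two to four hours, three times weekly. That totals about 23 L, or 1.5 L/kg.
- Collect all drainage in covered containers, weigh it, and measure pH and conductivity on a separate portion. Refrigerate weekly composites and analyse at least weeks 1, 2, 4, 8 and 12, pooling the intervening weeks by volume to calculate cumulative release per kilogram.

You will need about 200 L of verified PFAS-free water, HDPE tubing, twelve 2 L HDPE collectors, around 100 sample bottles from your analytical lab, LC-MS grade methanol, nitrile gloves, six perforated plates and spare mesh.

Expect leachate at up to pH 12 or so. Wear eye protection, dispose of it as PFAS waste, and warn the lab about the pH and potentially high concentrations. Carbonate deposits can block outlets, so keep them short and wide. If water ponds, check the outlet and mesh first, then apply the same volume more slowly.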